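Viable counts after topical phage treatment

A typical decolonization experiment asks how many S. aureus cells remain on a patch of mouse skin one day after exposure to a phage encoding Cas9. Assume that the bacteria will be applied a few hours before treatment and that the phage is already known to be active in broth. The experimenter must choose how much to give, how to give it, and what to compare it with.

A lower plate count is the end of a chain of events. The phage attaches and injects its DNA, the bacterium makes Cas9 and guide RNA, and the chromosome is cut. Broth supplies water throughout. A thin film on skin disappears quickly, anecdotally in about a quarter of an hour, and this plausibly interrupts the chain at expression.

Whatever the mechanism, the mode of application decides the outcome. Spraying in plain liquid brings no detectable decline on mouse skin, even with 500 particles for every bacterium. Swabbing on that dose in hydrogel brings counts down.

For a patch bearing 2 × 10^4 CFU, therefore, mix 1 × 10^7 particles into hydrogel and swab it across the area. Measure survivors at 24 hours relative to patches given non-targeting phage in matching gel. This comparison also checks your own materials, since success with ϕSaBov-Cas9-nuc, Dynarex gel and a bovine isolate does not guarantee success with others. Observe whether the patch stays damp for as long as killing takes in broth. Adopt the gel from the first experiment, ahead of adding more phage or rebuilding the payload.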